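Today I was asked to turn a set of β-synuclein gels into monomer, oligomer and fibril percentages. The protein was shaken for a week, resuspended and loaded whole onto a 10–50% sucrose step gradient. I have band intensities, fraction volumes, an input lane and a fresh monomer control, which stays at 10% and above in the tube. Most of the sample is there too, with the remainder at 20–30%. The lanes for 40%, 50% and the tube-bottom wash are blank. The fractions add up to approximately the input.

My first question is whether any band could contain both fibrils and oligomers. That happens when protein reaches the heavy sucrose, where dense synuclein oligomers can settle beside fibrils. With signal down there, I would have to pellet the fibrils in plain buffer and fractionate what stayed soluble.

Here both dense layers and the bottom wash are empty. The input is also accounted for, so I have no reason to suspect a lost pellet. There is nothing for an extra spin to resolve, and I can work straight from these gels.

I'll convert each band to a concentration, multiply by its fraction volume and add up the amounts. Monomer percentage is 100 times the amount in the zone marked by the fresh control, divided by that sum. Oligomer percentage is the same calculation for the 20–30% fractions. I'll enter fibrils as not detected.

Beside the numbers I'll give the recovery and explain that the classes reflect sedimentation, since very small oligomers, or ones that fall apart during the run, may be counted with monomer.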